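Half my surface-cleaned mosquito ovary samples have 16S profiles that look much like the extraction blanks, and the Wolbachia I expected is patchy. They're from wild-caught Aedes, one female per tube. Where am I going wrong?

Probably those ovaries contain so little bacterial DNA that reagent background dominates, and the patchiness may be real. Run host-gene and Wolbachia qPCR on the existing extracts, with a known positive.

1. Good host signal without Wolbachia suggests absent or sparse infection. Confirm the species, since albopictus usually carries it and aegypti generally doesn't outside release areas.
2. Weak host signal suggests tiny ovaries or extraction losses. Use gravid females, homogenise thoroughly and elute in 20 to 30 µl. If a tenfold dilution amplifies better, clean up the inhibited extracts.
3. If you bleached exposed ovaries, you may have destroyed internal DNA. Clean the intact female instead, then dissect in sterile PBS.

Report blank-like profiles as below detection. If yields stay low, pool five females' ovaries for profiling and screen their carcasses individually for prevalence.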